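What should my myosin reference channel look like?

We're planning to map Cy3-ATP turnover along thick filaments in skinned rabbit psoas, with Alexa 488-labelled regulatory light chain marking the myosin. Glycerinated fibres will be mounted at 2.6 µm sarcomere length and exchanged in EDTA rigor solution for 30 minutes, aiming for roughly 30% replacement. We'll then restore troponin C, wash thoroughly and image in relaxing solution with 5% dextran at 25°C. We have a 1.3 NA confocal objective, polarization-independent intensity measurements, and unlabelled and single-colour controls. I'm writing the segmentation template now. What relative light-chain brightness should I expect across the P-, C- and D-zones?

Myosin head density is essentially constant along the crossbridge region, so equal replacement would give equal brightness in all three zones, with a central bare-zone gap. The question is whether a partial exchange samples those heads equally.

Probe orientation could make ordered and disordered heads look different, but your polarization-independent measurement largely removes that. Slow diffusion into the fibre could favour its surface over its core, but would not produce a pattern repeating in every sarcomere. MyBP-C might affect access locally, though the folded relaxed state it stabilizes should be largely absent during an exchange in rigor.

Actin overlap is harder to dismiss. At 2.6 µm, each Z-line is 1.3 µm from the M-line, and psoas thin filaments of about 1.1 µm stop roughly 0.2 µm short of the centre. Throughout your thirty minutes, most C- and D-zone heads will therefore be locked onto actin, while P-zone heads remain free. Attachment of both heads constrains the neck region where the light chains sit, so the two populations need not exchange at the same rate. I would expect the free heads to exchange faster, though results on this differ between labs. Stopping at 30% preserves any such kinetic bias, and relaxing the washed fibre afterwards will not appreciably redistribute the label.

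Your optics will then blur that pattern. With resolution around 0.25 µm, the two narrow P-zones and the bare zone between them will largely merge. Enrichment could appear as a central band, a barely separated pair or simply a filled-in dip, and dividing Cy3 intensity by it would make the P-zone look artificially low.

My forecast is a brighter P-zone with dimmer, roughly similar C- and D-zones. I am only moderately confident of the direction and would not assign a ratio, but the risk of uneven labelling is enough to rule out a fixed flat template. Define the zones by distance from the M-line, located midway between the A-band edges, and let their brightness vary freely without treating it as a count of heads.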